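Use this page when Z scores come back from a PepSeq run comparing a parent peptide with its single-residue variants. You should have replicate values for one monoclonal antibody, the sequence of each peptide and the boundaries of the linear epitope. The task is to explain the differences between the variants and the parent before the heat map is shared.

1. Expect newly introduced cysteine to lower the score, however remote from the epitope. Reasoning from dimer avidity predicts the wrong direction, and reading the dip as a contact misplaces the epitope.
2. Calculate the median of cysteine-variant Z divided by parent Z across the flanks. This checks an expectation that rests on sparse evidence and is unproven for reducing buffers or parents already containing cysteine.
3. Judge other changes against the spread of the remaining flanking variants, because context can swing scores widely up or down without favouring particular amino acids.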